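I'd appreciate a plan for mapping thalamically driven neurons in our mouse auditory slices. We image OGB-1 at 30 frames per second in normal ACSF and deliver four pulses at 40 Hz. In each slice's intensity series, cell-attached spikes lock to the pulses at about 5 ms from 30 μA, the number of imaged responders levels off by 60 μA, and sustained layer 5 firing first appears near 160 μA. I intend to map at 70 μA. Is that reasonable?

Yes, go ahead at 70 μA in normal ACSF. Staying beneath the threshold for network bursts, or UP states, causes trouble when they begin at less current than direct spiking. In such slices, a stimulus weak enough to avoid them loses the direct responders, and you have to suppress the network with high-divalent ACSF. Your intensity series shows the opposite order. Pulse-locked spikes appear, and recruitment levels off, far below the current that produces sustained firing. Adding divalents would raise spike threshold and could cost you real targets.

Place the imaging field over the strongest early layer 4 field response, and keep the layer 5 electrode running so that you can discard any trial with a stray burst. Average at least nine clean trials, and score cells whose ΔF/F passes three baseline standard deviations over about 130 ms.

Use your cell-attached recordings to estimate how many spikes the imaging misses and to check that jitter is below 1 ms. At the end, add CNQX plus APV and remove any cells that still respond, as these are probably antidromic.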